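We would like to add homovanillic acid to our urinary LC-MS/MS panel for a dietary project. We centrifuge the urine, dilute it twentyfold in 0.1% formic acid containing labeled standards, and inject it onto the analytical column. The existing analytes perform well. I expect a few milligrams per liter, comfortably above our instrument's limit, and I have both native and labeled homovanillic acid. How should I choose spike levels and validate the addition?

You can choose spikes directly from the concentrations you expect. A new phenolic acid needs extra care when it passes through a polymeric extraction cartridge, particularly Oasis HLB with an acidic wash and ethyl acetate elution, where most of it can be lost while its neighbors recover fully. Your urine is simply diluted and injected. There is no extraction sorbent to hold anything back, so you need neither a cartridge comparison nor an allowance for that loss.

1. Optimize quantifier and qualifier transitions, and confirm that the peak is retained beyond the solvent front and separated from other urine components.
2. Prepare at least six calibrators covering the expected range, allowing for the twentyfold dilution. Put the same amount of labeled homovanillic acid into calibrators and samples, and calibrate on area ratios.
3. Measure the native concentration in your pool, since urine normally contains this compound. Add roughly half, one and three times that amount, keeping the totals within the curve. Use a low-concentration urine to cover the bottom of the range.
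4. Calculate accuracy as 100 × (spiked result − unspiked result) / added concentration. Run five replicates per level on three days and apply your usual limits for bias and precision.
5. Check ion suppression in dilute and concentrated specimens by dividing the labeled standard's area in prepared urine by its area in solvent. If suppression threatens precision, dilute further or improve the separation.
6. Inject a blank after the highest calibrator to assess carryover, and test stability over your intended storage and autosampler times.
7. Run the existing panel's controls with the added transitions to confirm that each peak still has enough data points.

Once these checks pass, start the dietary samples with your current preparation.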